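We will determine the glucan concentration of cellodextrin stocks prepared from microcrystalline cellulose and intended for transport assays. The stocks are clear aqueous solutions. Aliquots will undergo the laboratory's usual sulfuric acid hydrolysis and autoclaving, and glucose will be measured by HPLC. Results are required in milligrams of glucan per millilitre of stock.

Glucan is underestimated when solid cellulose survives a one-hour swell in strong acid, as is known for one batch of Emcocel HD90. Such powders call for ball-milling and a four-hour swell. These cellodextrins, however, are already dissolved, so there is no solid to be left behind, whatever their parent cellulose was like. Neither milling nor extra swelling is needed. We will hydrolyse triplicate aliquots by the usual procedure, multiply the glucose mass by 0.90, and report that value divided by the volume of stock taken.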